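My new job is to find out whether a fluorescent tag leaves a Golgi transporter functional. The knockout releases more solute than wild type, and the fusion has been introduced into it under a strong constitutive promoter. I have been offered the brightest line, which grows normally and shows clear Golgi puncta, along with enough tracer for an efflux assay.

That line could mislead me. Strong overexpression can raise efflux as much as deletion does, probably through a faint pool at the plasma membrane, even with normal growth and mostly Golgi signal. High release would leave me unable to tell a working fusion from a dead one.

I need at least two native-promoter lines, with transcript levels checked, assayed beside wild type and the knockout. If their efflux returns to normal, the fusion works. I will test overexpression separately, in wild type against empty vector, as a gain of function.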